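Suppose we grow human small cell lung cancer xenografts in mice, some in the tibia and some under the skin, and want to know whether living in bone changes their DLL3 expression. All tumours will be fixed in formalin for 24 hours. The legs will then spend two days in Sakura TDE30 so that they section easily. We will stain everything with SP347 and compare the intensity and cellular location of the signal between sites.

A hasty comparison could credit the bone environment with changes made by the decalcifier. To see why, consider what goes into a slide.

The staining you see is the true signal that survives processing, plus anything that processing adds. If acid could only subtract, every remaining positive would be real. In formalin-fixed cell blocks, 24–48 hours in TDE30 does subtract, weakening the granular cytoplasmic signal. It can also add membranous staining to DLL3-negative cells, although that has been seen only in A549 cells and never quantified. Neither effect is established in bone. Since only the legs receive acid, either would look like a difference between sites.

First reduce the loss. Use Kristensen solution, a 1:1 mixture of 8 N formic acid and 1 N sodium formate at pH 2.2, which causes no detectable loss in cell blocks over 24–48 hours.

Next, separate the two possible errors. Negative tissue has no signal to lose, so it reveals additions. Low-positive tissue has little to spare, so it reveals losses. Each needs an untreated counterpart, which gives the procedure:

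1. Fix known negative and low-positive soft tumours in formalin for 24 hours. Avoid Cytolyt, which itself gives weaker staining.
2. Halve each one. Keep one half undecalcified, and treat the other like the legs, for the longest time you will allow.
3. Stain all halves with SP347 and a negative reagent control.
4. Compare pattern and intensity within each pair. New staining in the negative tumour means that the process creates false positives, and matching staining in the reagent control points to detection background. Fading in the low-positive tumour makes weak and negative results unreliable.

If both controls are unchanged, compare the sites as planned. Otherwise, hold the membranous-only, weak and negative tibial results, and obtain better-preserved tumour before concluding that bone alters DLL3.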